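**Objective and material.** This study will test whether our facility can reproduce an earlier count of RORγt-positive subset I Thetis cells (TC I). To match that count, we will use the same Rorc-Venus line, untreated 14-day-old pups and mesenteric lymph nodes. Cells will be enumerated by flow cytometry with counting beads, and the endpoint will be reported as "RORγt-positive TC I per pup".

**Rationale.** Reporter-first gating omits about 40–50% of TC I at this age and site. A study of total TC I would therefore count lineage-negative, MHC class II-high, NCAM1-positive cells without regard to Venus. Our endpoint, however, is the positive fraction itself, and both counts cover that same defined population.

**Analysis.** We will select live, single, lineage-negative, Venus-positive cells, identify TC I with the original subset gates and convert events to cell numbers using the beads. The conventional gate will be retained, and the two counts compared directly under the stated label.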